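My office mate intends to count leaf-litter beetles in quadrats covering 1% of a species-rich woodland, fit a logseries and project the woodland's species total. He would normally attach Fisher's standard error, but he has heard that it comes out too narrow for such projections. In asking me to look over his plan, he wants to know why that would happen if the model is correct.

It does happen: with a flawless logseries, the actual error here is some three to five times Fisher's. The reason is unsettled. His formula may suffer from treating the number of individuals as fixed. Its ceiling of α ln 2 might contribute, as might extrapolation magnifying error in α.

The remedy is established under the logseries regardless. From s species, n beetles, quadrat area a and woodland area A, solve s = α ln(1 + n/α), then take ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). He should use the area-based variance, V ≈ U + (U/α − X + x)² × α/(s/α − x), and publish S ± 1.96√V as his model-conditional 95% interval.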